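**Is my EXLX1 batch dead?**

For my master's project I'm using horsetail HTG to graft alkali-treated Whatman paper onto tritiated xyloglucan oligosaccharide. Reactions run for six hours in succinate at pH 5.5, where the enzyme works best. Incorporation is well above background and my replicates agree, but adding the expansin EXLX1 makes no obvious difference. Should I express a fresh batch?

**Best answer:** Keep that batch and vary the pH first. Even good EXLX1 can appear inert at HTG's optimum. Look for the largest boost near 4.5 and a smaller one around 6–6.8. HTG might loosen cellulose well enough by itself at 5.5, although that explanation is untested.

Set up triplicates at 4.5, 5.5, 6.0 and 6.8, giving each pH its own buffer-only comparison. Use 0.4 µg expansin per 20 mg paper in a final 30 µL. Put an electrode in a larger mock reaction, since your protein stocks can move the pH, and confirm that six hours is within the linear period everywhere.

After deducting inactivated-HTG blanks, plot both fold change and added rate against pH. Fold change alone flatters slow reactions.

If a boost appears, check that it increases with dose, withstands excess BSA, needs HTG and goes away with a soluble donor. Run the whole range, because the evidence favouring 4.5 is slim and comes from crude proteins. If every pH is flat, a fresh batch becomes worth trying.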